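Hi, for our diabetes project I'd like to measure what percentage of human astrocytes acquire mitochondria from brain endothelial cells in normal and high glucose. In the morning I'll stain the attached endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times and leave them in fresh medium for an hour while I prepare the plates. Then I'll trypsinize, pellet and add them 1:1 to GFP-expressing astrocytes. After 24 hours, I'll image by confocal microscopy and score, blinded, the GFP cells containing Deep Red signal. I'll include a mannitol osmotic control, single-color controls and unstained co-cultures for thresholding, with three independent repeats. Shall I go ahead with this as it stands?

Let's start with what we would score: an astrocyte containing Deep Red. To count that as mitochondrial transfer, we need the dye to travel only inside donor mitochondria. Our single-color and unstained controls handle bleed-through and autofluorescence, and confocal sections can separate internal signal from an overlying endothelial cell, so we can trust that the dye is in the astrocyte.

How else could it get there? MitoTracker Deep Red is a membrane-permeant cation that accumulates in polarized mitochondria. Some reacts with protein thiols, but the unreacted portion can leave again. Three rinses, an hour in fresh medium and pelleting remove extracellular dye, yet the donors still carry an intracellular reservoir. We then put them beside an equal number of astrocytes for 24 hours, whose own mitochondria will concentrate whatever escapes. We could see convincing mitochondrial staining in many GFP cells without a single organelle having moved, and none of our controls would reveal it.

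Could we at least trust the difference between conditions? Glucose can alter membrane potential and cell health, changing both donor retention and astrocyte uptake. Mannitol only accounts for osmolarity, and blinded repeats would faithfully reproduce the artifact. A conditioned-medium control could expose leakage, but a negative result would not exclude dye passing at cell contacts, so we could not use it to correct the percentage.

The risk of measuring dye transfer is too high to go ahead as it stands. We should label the endothelial mitochondria with a stably expressed, matrix-targeted protein such as mito-mCherry, and score red organelles within the GFP cell volume in z-stacks, keeping the rest of the design.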